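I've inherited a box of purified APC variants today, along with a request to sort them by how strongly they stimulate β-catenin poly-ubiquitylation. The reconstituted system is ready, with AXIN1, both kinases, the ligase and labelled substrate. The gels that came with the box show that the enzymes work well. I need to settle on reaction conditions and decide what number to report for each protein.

My instinct is to run everything flat out, but what would the tube without APC do? AXIN1 and its kinases could convert half the substrate themselves, leaving me twofold at best. A half-active variant could pass for dead.

So I want GSK3 partly inhibited across the whole comparison. I'd have reserved CHIR-99021 for a negative control, yet at 5 mM ATP a low dose only acts as a brake, and it brakes hardest without APC. That should buy me a window of about sixfold. My negative can be a tube lacking the AXIN1-kinase complex.

I'll pencil in 5 µM and 30 minutes. Those numbers aren't firmly established, so first I'll scan 0 to 20 µM at 15, 30 and 60 minutes, DMSO matched. I want the biggest wild-type fold effect with a readable baseline and leftover substrate.

For each lane I'll take the fraction of labelled β-catenin beyond two ubiquitins, subtract the no-APC fraction, and divide by the same difference for wild type. Three independent runs should give me tiers, though they won't prove function in cells.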